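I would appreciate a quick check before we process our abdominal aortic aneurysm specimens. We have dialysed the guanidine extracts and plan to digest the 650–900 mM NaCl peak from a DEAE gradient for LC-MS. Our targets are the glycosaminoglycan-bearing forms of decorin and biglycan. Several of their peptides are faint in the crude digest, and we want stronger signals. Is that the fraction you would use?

Yes, use the high-salt peak as planned. That fraction disappoints when proteolysis has separated the region being measured from its glycosaminoglycans. Versican and aggrecan G1 fragments in aneurysm wall, for instance, elute early, leaving less G1 signal than in the crude extract. Your targets are the forms that carry chains, which are exactly what the column retains, so expect a gain of severalfold. Locate the peak with a dimethylmethylene blue assay, pool and desalt it, then deglycosylate, digest with trypsin and load equal peptide amounts.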